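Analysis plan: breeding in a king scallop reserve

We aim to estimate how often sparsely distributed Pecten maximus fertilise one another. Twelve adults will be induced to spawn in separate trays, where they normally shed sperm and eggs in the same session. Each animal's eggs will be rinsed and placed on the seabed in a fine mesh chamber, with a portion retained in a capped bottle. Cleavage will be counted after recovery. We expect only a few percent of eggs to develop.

The primary outcome will be total fertilisation multiplied by the outcrossed fraction of genotyped larvae. These scallops can self, and rinsing may leave the donor's sperm behind. Chamber minus bottle could therefore be positive without any mating between animals.

We will rear families separately and genotype larvae, donors and accessible neighbours at several hundred filtered SNPs. Paternity analysis will allow selfing, genotyping error and unsampled fathers. Reliable non-maternal alleles will indicate outcrossing. Selfed larvae should carry only maternal alleles and retain about half the mother's heterozygous loci.

Genotyping will proceed even if every bottle is blank. Limited evidence from corals suggests that selfing can begin hours late and escape routine scoring. To check for this in scallops, we will recount bottles and chamber samples three hours after the first count, recording cleavage stages.

If none of n larvae is outcrossed, we will give 3/n as the fraction's approximate 95% upper limit, noting that it is optimistic if few mothers contribute. Totals for ungenotyped families will be reported as upper bounds that could be entirely selfing.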